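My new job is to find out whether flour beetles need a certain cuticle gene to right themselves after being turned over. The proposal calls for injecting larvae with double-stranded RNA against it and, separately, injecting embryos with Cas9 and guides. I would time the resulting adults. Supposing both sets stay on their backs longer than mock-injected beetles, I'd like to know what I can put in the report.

These times will come from animals that began with a working gene and then received a reagent. Each time will reflect loss of the target plus anything else that the reagent does. Getting the same answer twice feels conclusive, but in Drosophila, strong RNA interference and body-tissue CRISPR against pkm both leave adults stuck in food, and flies inheriting a disabled gene escape that fate. I can't assume that beetles do the same, but if they do, my report would name a requirement that isn't there.

So I need to breed two independent null lines and sequence them to confirm that the gene is disabled. I'll time the nulls beside both injected groups and controls, matching age and temperature.

Slow nulls would justify "required," ideally backed by restoring the gene. Normal nulls would mean "dispensable for righting under these conditions." I would then give each reagent to confirmed nulls and wild types, comparing each with mock-injected siblings. Slowness that persists in treated nulls is an artifact.

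I'll budget several generations for breeding, and until then report only what the injections do.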